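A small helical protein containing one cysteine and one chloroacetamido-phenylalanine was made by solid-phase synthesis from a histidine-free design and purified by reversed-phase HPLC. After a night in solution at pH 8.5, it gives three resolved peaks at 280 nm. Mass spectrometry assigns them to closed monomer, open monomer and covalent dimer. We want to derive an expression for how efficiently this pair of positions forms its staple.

Count chains directly from the peak areas. His tagging with nickel purification can inflate oligomers with this electrophile and would call for a tag-free retest, but this synthetic protein encountered neither.

Each chain ends up closed, open or dimerized. Assuming similar recovery and absorbance per chain, the corresponding areas C, O and D are proportional to chain numbers. A dimer already absorbs for two chains, so D needs no doubling. The stapled fraction is therefore C/(C + O + D), which fairly describes this site under these conditions.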